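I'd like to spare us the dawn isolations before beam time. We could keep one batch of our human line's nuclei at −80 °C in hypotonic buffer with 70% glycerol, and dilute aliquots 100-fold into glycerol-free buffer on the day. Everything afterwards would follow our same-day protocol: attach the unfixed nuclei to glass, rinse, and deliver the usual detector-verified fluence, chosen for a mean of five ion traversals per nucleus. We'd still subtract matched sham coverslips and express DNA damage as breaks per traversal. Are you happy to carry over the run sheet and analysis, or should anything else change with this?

Glycerol protects the nuclei in the freezer, but it also scavenges hydroxyl radicals. A hundredfold dilution leaves 0.7%, roughly 0.1 M, which would be enough to reduce indirect DNA damage. However, the nuclei are then attached and rinsed, and such a small molecule leaves readily through nuclear pores, so I expect little to reach the beam. Storage and thawing may add breaks, but shams from the same stored batch account for that background.

Concentrated glycerol also withdraws water and changes chromatin packing, and dilution then abruptly rehydrates the nuclei in a different environment. These are unfixed structures, whose size depends on the state of their chromatin and lamina. They may recover their original dimensions, but washing out the glycerol doesn't guarantee it. The glass matters as well, because it flattens nuclei while holding them, and stored nuclei may spread differently from fresh ones.

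That bears directly on the denominator. Mean traversals equal fluence multiplied by projected nuclear area, and the usual fluence gives five only for the area on which it was calculated. The detector verifies ions per unit area and knows nothing about the target. If stored nuclei were 20% smaller in diameter, for example, they would receive about 3.2 traversals, and dividing by five would understate breaks per traversal by 36%. Sham subtraction cannot correct that, and nothing on the run sheet would flag it. I don't know that the size will change, but the risk is plausible and can be settled without beam time.

I'd adopt the frozen batch after one check. Take a stored aliquot through dilution, attachment and rinsing, and compare its projected nuclear areas with those of a fresh preparation, both unfixed in irradiation buffer. If they agree, carry over the run sheet and analysis. If they differ, reset the fluence to five divided by the stored nuclei's mean area, and report those results separately from the fresh series, since the same DNA within a different footprint also changes how much each ion crosses.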